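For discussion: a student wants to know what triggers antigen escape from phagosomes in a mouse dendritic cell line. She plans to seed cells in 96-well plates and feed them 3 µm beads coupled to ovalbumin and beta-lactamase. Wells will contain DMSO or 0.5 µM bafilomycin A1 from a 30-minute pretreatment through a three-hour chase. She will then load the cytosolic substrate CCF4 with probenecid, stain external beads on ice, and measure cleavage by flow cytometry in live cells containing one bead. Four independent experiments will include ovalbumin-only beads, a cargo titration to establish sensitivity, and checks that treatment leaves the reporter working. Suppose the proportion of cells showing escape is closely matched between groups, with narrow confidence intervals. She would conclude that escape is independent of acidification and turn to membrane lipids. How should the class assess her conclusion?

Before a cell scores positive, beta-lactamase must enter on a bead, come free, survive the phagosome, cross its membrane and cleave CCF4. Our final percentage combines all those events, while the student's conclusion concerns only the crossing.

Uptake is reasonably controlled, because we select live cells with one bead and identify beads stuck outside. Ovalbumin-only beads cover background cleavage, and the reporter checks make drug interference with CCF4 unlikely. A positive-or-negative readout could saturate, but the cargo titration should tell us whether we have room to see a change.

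But does bafilomycin abolish acidification, or only reduce it? Nothing here measures pH. A little remaining pumping over three hours could mildly acidify the phagosome, and if that suffices for escape, the groups would match even though acid is required. Laboratories' results are mixed, so she should check her line.

For now, we should conclude at most that strong acidification is unnecessary, and make two additions. First, she should couple pHrodo to matching 3 µm ovalbumin beads and sample throughout the chase, excluding external beads on ice. Comparing treated cells with their own starting signal will expose any residual rise. Second, she should titrate ammonium chloride to the lowest concentration that flattens that signal, keep it present throughout, and measure escape alongside DMSO and bafilomycin with her usual reporter checks.

Escape despite verified neutralisation would justify turning to lipids. A block by the base alone would leave mild acidity a candidate, though unproven because the base also alters trafficking.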